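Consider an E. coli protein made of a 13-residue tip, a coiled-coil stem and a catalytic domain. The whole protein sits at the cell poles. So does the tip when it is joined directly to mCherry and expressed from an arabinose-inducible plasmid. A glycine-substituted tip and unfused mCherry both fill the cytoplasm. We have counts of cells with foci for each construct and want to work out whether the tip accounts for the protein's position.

A focus appears when enough molecules stay at the pole to outshine the cytoplasm. One weakly binding tip may leave too quickly. Two joined tips can stay longer, because one holds while the other rebinds. The stem could provide that joining, but so could mCherry, which appears to self-associate despite its monomeric label.

Two explanations therefore fit: foci require the tip, or they require the tip plus pairing. Both controls lack a working tip, so both explanations predict that they will be diffuse. To separate the explanations, we must keep the tip constant and change the pairing.

1. Remove tag pairing by fusing the tip to superfolder GFP with lysine or arginine at position 206. Check the plasmid, since the original has valine.
2. Supply pairing in two matched fusions, V206A and N149Y, keeping the linker and tagged end unchanged. Agreement argues against an effect peculiar to either substitution.
3. Express every tag alone to check that it is diffuse. Put the monomeric tag on the whole protein to confirm that native localization needs no help.
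4. Verify that fusions are intact and similarly abundant, because weak association grows with concentration.
5. Calculate cells with foci divided by all fluorescent cells, using about 100 cells from each of three cultures.

If the monomeric fusion localizes, the tip needs no added dimerizer, though it might associate with itself. If only the dimerizing fusions localize, it is sufficient when dimerized, and adding a leucine zipper to the monomeric fusion should rescue foci. If only the mCherry fusion localizes, the result is tag-dependent and its cause unknown. Test function separately, since correct position does not guarantee full activity.

This reasoning has little direct evidence behind it, and pairing is inferred from the tags rather than measured. Even zipper rescue would not establish the native protein's oligomeric state.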